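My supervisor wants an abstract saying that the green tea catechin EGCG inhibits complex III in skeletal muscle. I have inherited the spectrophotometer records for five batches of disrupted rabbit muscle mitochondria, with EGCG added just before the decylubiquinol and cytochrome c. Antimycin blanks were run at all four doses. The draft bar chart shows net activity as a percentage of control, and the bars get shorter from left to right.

Did the overall reaction slow down, or did the blanks speed up? Those bars would look the same either way. EGCG can reduce cytochrome c itself, and its side reactions need not be equally fast with and without antimycin, so even same-dose blanks could overcorrect. I will replot total, blank and net rates together in absolute units, with intervals on their changes from each batch's control. Inhibition is supported if totals fall while blanks stay level. If blanks rise beneath steady totals, the abstract must say that and drop the inhibition claim.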